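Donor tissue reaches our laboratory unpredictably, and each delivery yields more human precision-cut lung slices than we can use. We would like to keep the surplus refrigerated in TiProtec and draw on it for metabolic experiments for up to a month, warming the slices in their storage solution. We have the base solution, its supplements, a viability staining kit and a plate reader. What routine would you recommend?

Divide each delivery by its intended date of use. Slices needed after day 14 should go into TiProtec without iron chelators. Those needed sooner can receive fresh 100 µM deferoxamine and 20 µM LK 614. Although supplementing everything seems safest, it can leave severalfold less metabolic activity by the end of a month.

Validate the routine locally, because the evidence is narrow and may not extend to diseased lungs or slices thinner than about 500 µm.

1. Measure each donor's Alamar Blue baseline after an overnight rest in culture.
2. Assign 4 mm punches from a shared slice randomly to both formulations, using 500 µL with 1% penicillin/streptomycin.
3. Leave them undisturbed at 4 °C for the full planned duration.
4. Bring them to 37 °C for three hours in that solution, then assay triplicates for two hours in warm, phenol-red-free DMEM/F-12.
5. Subtract blanks, divide by baseline, and adopt whichever formulation retains more activity.

Your staining kit reports membrane integrity and can miss the difference entirely. Schedule important experiments within two weeks, especially fibrosis work, since responsiveness beyond then is unknown.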